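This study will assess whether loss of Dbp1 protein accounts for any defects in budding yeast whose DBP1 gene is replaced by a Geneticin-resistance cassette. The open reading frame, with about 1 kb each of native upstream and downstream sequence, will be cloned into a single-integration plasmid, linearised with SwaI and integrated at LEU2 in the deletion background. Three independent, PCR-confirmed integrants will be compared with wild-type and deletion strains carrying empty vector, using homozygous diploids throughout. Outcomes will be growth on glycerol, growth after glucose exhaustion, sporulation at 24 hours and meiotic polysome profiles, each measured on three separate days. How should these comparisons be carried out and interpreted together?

Your construct must deliver an intact gene, then RNA, then protein. Weak expression at LEU2 could prevent rescue, but a severe shortfall is unlikely with 1 kb of native flanks. Confirm that SwaI cuts only the vector and that DBP1 expression approaches wild type during meiosis and after glucose exhaustion.

What the add-back leaves behind is the cassette. DBP1 adjoins MRP51, which encodes a mitochondrial ribosomal protein, and a strong cassette promoter can drive divergent transcription that disrupts a neighbour's expression. Reduced Mrp51 could affect all four outcomes, because sporulation and meiotic translation also depend on respiration. Your upstream fragment should not supply complete MRP51, so the design can separate these explanations.

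Run the comparison as planned, with matched markers, respiration-competent starting colonies and polysome samples staged by meiotic progression. Judge each outcome separately. Restoration to wild type in all three integrants implicates Dbp1 loss, while partial rescue suggests mixed causes. Defects persisting despite normal expression are not explained by Dbp1 loss, and that is what I expect for the respiratory defects here. If so, measure Mrp51 protein, since altered transcripts can leave total RNA looking normal, and confirm with MRP51 add-back or a marker-free DBP1 null.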